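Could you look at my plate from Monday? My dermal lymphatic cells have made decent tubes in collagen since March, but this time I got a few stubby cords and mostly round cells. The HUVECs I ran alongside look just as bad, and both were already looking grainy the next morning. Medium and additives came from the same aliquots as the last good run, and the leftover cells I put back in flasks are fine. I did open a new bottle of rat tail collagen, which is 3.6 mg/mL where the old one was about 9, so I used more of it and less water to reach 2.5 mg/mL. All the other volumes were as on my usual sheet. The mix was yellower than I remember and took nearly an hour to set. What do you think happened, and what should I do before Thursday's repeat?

Your collagen was almost certainly under-neutralized. The stock comes in acid, so using 2.5 times as much with your usual NaOH left the mix acidic. That explains the yellow color, the slow set and the early damage to both cell types.

Scale the NaOH to the volume of collagen stock. For collagen in 0.02 N acetic acid, the usual starting point is 23 µL of 1 N NaOH per mL of stock, but check the new bottle's datasheet. Each 1 mL of gel now needs 694 µL of collagen and about 16 µL of NaOH, versus roughly 6 µL before. With 100 µL of 10x medium, that leaves 190 µL for cells, additives and water.

Before Thursday, make a cell-free test gel. Mix on ice, adding the last of the NaOH in small steps until it is salmon pink and reads about 7.4 on narrow-range pH paper. It should set within 20 to 30 minutes at 37°C. If it stays yellow, try fresh NaOH. If it sets poorly at the right pH, replace the collagen.

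On the day, add the cells only after neutralizing, and include HUVECs again. They should look bright and be extending processes by Friday morning. Put the NaOH on your sheet as a formula so it adjusts with each new bottle.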